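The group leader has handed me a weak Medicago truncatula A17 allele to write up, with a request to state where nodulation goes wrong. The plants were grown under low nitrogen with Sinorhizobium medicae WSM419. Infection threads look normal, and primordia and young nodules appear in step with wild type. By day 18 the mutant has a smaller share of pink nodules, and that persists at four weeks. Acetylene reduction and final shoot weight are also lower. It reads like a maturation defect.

Is there any reason to distrust that reading? The inoculum can mislead me when a weak allele meets a suboptimal partner, as with S. meliloti 1021 on A17. Development may then stall early and hide what the gene does later, even though the controls keep time. If I had late primordia from that pairing, I would want a better strain before choosing a stage.

These plants had WSM419, though, which is highly compatible with this background. They also passed through infection and initiation on schedule. There is no early delay for a poor partner to have inflated, and the later stages are in full view. Adding a less effective strain is unnecessary for the question I was given.

I'll go ahead with the ordinary comparison of mutant and wild type at each harvest, using the plant as the replicate. The figure will show primordia, white nodules and pink nodules separately, followed by fixation and shoot weight. My conclusion will be that, with WSM419 under our conditions, the allele impairs maturation into fixing nodules.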